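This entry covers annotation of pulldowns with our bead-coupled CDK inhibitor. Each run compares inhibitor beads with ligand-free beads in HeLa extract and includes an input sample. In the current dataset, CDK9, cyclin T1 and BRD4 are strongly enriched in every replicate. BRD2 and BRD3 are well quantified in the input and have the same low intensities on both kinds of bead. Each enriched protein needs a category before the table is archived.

1. Read the BRD2 and BRD3 rows first. Kinase inhibitors can bind bromodomains, and enrichment of these two alongside BRD4 would make all three putative direct binders, even with CDK9 present. Here both were available in the extract and neither was enriched, so the usual partner assignment applies.

2. Enter CDK9 as the expected target and cyclin T1 as its partner. The ligand was made to bind CDKs, and cyclin T1 forms a stable complex with CDK9.

3. Enter BRD4 as "kinase partner, probably captured through CDK9-cyclin T1." BRD4 recruits this complex through a C-terminal motif that BRD2 and BRD3 lack, which explains why it is the only one of the three enriched.

4. Enter BRD2 and BRD3 as background, because the inhibitor adds nothing to their recovery over ligand-free beads.

5. Archive the table with the input values, because they show that BRD2 and BRD3 were measurable. The partner label is an inference from enrichment, but this pattern gives no reason to delay filing it.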